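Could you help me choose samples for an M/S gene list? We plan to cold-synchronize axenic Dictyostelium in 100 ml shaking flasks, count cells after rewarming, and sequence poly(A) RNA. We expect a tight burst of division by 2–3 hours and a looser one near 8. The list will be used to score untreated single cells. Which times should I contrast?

You would be using a visible event in recently stressed cells to locate a normal transcriptional program. Messages are often made ahead of the event they serve, so sampling at the event can catch the next program instead. Recovery may also alter what is expressed.

Here, ribosomal and other G2 growth genes are already peaking at 3 hours, and few normal M/S markers rise in the first cycle, probably because of the chilling. Contrasting your tight burst with later samples could therefore label growing cells as M/S.

Use the run-up to the second division, despite its looser synchrony. Sample hourly for about 10 hours, leave 0–2 hours out of the contrast, and keep genes that peak at 5–7 hours and are significantly higher there than at 3. These timings rest on thin evidence, so settle your windows by which hours' peak genes overlap the markers of the cytokinesis and growth clusters in your untreated cells.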